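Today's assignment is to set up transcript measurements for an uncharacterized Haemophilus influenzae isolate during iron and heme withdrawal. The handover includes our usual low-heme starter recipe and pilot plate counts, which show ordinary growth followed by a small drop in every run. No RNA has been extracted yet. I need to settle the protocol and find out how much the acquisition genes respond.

I am tempted to harvest at the top of the curve and ignore the drop. But colony formation probably outlasts an adequate heme supply, and RNA from that peak could already vary too much for Q-PCR. A small loss of viability does not imply a small RNA problem. I should fix the starter before choosing a harvest time.

I will grow two-hour starters at 37°C in brain heart infusion with 10 μg/ml NAD, varying heme to include 0.1 and 2 μg/ml. The higher level is my best guess, though it rests on limited evidence. After one wash in PBS with 0.1% gelatin, cells go into heme-free broth with NAD and 150 μM deferoxamine at about 2 × 10⁷ CFU/ml.

For a last harvest at 110 minutes, half-hourly counts must hold through 150. Independent cultures must also agree in total RNA and target yield, even at the first harvest. Finally, the acquisition genes must switch on, then off after refeeding. I will keep the leanest starter that meets all three conditions.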